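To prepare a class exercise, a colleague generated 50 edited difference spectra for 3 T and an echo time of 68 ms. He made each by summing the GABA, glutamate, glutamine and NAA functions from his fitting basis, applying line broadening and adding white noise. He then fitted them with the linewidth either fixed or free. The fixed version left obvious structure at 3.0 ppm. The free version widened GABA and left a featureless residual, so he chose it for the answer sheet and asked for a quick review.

His choice is sound. A widened GABA curve with a spotless residual would deserve suspicion in spectra from a living brain. There, macromolecules and a neighbouring signal at 3.2 ppm are missing from a metabolite basis, and GABA can expand to absorb them. One then has to judge the fit by the region its GABA curve covers and by how the estimates follow grey matter content.

These spectra, however, were assembled from the very functions used to fit them. Every signal has a matching component, so there is nothing foreign for GABA to take up. The extra width simply recovers the broadening he applied, and the fixed version leaves structure because its lines are too narrow.

He should keep the free linewidth and finish with the normal checks. The residual standard deviation should be close to that of the added noise, and recovered amplitudes plotted against input amplitudes should scatter around the identity line. No extra basis component is needed, and the answer sheet can label the result as GABA.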